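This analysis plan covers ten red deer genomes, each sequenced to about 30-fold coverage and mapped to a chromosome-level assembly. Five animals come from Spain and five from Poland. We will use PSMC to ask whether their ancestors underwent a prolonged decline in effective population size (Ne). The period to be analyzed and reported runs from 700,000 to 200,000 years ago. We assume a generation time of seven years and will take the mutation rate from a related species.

A hasty result would attach overconfident dates to any decline. Dates are proportional to generation time divided by the per-generation mutation rate, so a borrowed rate that is twice too high halves them all.

Interval choice would need similar care if we were interpreting the young end of the curves. There, one interval can be falsely inflated, and splitting the first interval can either remove or create the spike, so unsplit and split patterns must be compared for each genome. Our window, however, lies about 29,000 to 100,000 generations back, well beyond those first intervals. One conventional pattern will serve for all ten deer.

1. We will call a diploid autosomal consensus for each animal, masking poorly mapped regions and sites below one third or above twice its mean depth.

2. We will convert each consensus with `fq2psmcfa -q20`.

3. We will run `psmc -N25 -t15 -r5 -p "4+25*2+4+6"` on every genome.

4. We will divide each input into segments with `splitfa` and run 100 bootstrap replicates using `-b` and the same settings.

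5. We will scale the curves with `psmc_plot.pl`, supplying `-g 7` and the per-generation mutation rate through `-u`. We will repeat the scaling across plausible values of both to show how far the dates move.

6. We will overlay the curves within the stated window. We will accept a prolonged decline if it spans several intervals, holds across bootstrap replicates and recurs among animals.

7. We will report the curves, settings and scaling assumptions, noting that changes in population structure can alter Ne without a matching change in the number of deer.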